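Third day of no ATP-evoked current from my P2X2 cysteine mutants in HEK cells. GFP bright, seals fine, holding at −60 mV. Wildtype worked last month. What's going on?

My best bet is that the cysteine mutants are silent or that the ATP has gone off, and I can't separate those without wildtype on the same day. Last month's result doesn't vouch for today's solutions, and GFP only shows that the cells took up DNA.

Next session I'll patch wildtype first, transfected alongside the mutants, using fresh ATP at 30 to 100 µM. If the mutants were made in a modified background, that parent goes in too.

1. If wildtype works and the old ATP doesn't activate it, it was the stock. I'll make 100 mM from powder, neutralize it with NaOH and freeze single-use aliquots.
2. If wildtype fails with fresh ATP too, I suspect delivery. Dye or an open-tip junction current will reveal a blocked line or misplaced outlet. A leaking ATP line could also desensitize the receptors. If flow is fine, I'll check the DNA and transfection mix, especially if GFP is on a separate plasmid.
3. If only the mutants fail, their EC50 may have shifted, particularly near the binding site. I'll try 1 mM and then 3 mM ATP, with the pH readjusted.
4. The new cysteines may have formed disulfides, with each other or with the ten native ectodomain cysteines. I'll apply fresh 10 mM DTT for about five minutes, wash and retest the same cell. Rescue would point to a disulfide, though no rescue wouldn't exclude misfolding.
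5. If they're still silent, they may not reach the surface. I'll sequence the whole coding region, since an error in the shared template would explain them all failing, then compare total and biotinylated protein with wildtype.

For poor trafficking, a day at about 30 °C is worth trying. Mutants that reach the surface but stay silent are probably real binding or gating defects, so I'd coexpress them with wildtype or move the cysteine to a neighboring position.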